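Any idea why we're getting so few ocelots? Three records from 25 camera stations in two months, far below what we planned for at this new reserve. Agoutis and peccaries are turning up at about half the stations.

My best bet is camera placement. Ocelots travel along old roads and established trails, and cameras away from those routes can miss them while still picking up agoutis and peccaries. Those prey records suggest the equipment is basically working.

First check night performance, since agoutis and peccaries are largely active by day. If pacas, opossums or armadillos appear regularly, it is probably fine. If not, test the flash, batteries and schedule after dark. Also confirm how many of your roughly 1,500 trap nights the cameras really ran, and review any photos labelled margay or unidentified cat.

Then move about half the stations onto trails, dirt roads or stream crossings for four to six weeks, leaving the rest for comparison. Mount cameras 30 to 40 cm high, about 2 m from the path, with high sensitivity and minimal delay. Freshly cut trails may take a while to attract cats.

If the moved cameras do clearly better, move the rest. If good trail sites also stay quiet, ocelots may really be scarcer here than at the sites behind your planning figure. In that case, extend to 90 days or more and report detection rates and locations until you have enough recaptures to estimate density.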